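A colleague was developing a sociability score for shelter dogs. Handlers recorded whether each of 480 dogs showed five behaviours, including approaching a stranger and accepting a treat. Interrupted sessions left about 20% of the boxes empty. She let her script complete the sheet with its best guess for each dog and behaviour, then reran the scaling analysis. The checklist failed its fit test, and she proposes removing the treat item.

Completing the sheet with best guesses is common, but it can itself produce this failure. Each guess is dictated by the recorded entries, whereas a Rasch model expects similar dogs to differ by chance. Estimating the parameters again cannot restore that variation. With this many gaps, a valid checklist could fail half the time or more, even if interruptions were wholly random.

She should keep the treat item for now, restore the blanks and fit the recorded behaviours by marginal maximum likelihood. The Q1 fit test can still reject somewhat too often, so she should repeat it on fully observed dogs. Any filling should be limited to dogs with three or more observations, drawing a success with probability 1/(1 + exp(item difficulty − sociability)).

Evidence on the size of this effect is narrow. Before cutting anything, she should simulate checklists from her fitted model, erase 20% of entries, both randomly and preferentially among unsociable dogs, and rerun her script. Comparing failure rates before and after erasure will show how much misfit her procedure manufactures.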